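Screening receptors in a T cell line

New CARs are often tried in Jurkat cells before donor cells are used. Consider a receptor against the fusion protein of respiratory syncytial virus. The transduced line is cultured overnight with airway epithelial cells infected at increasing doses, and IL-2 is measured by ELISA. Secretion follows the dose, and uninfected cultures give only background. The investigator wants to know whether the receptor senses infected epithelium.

An infected culture presents fusion protein in two places: on cells and on the virions they shed. Both become more abundant with dose, and either may cluster a CAR. Rising IL-2 therefore cannot identify the stimulus. Uninfected targets and irrelevant receptors are negative in both cases, while a UV-inactivated inoculum does not account for newly released particles.

The informative control omits the epithelium. Incubate 50,000 Jurkat cells with purified virions at 0 and 0.5–8 infectious units per cell, and assay the medium after 24 hours. Treat irrelevant-CAR and non-transduced cells identically, and confirm responsiveness with anti-CD3/CD28. If only the specific receptor responds to virus, particles are sufficient to activate it. How strongly this occurs must be established for each receptor and virus.

Recognition of cells requires its own evidence. Stain intact infected cells for surface antigen, then test specific lysis using primary CAR T cells, since Jurkat cells kill poorly. Virus-free transfectants can separately show that cell-bound antigen triggers the receptor. Where virions are active or untested, describe coculture IL-2 as a response to antigen on cells, particles or both.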